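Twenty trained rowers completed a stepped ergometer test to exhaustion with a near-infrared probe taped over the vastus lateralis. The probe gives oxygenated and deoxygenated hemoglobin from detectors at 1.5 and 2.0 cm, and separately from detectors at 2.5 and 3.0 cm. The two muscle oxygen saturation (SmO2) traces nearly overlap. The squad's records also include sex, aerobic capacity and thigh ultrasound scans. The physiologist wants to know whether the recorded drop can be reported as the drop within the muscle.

The answer follows from how the signal forms. Saturation is derived from the slope of log amplitude against distance at several wavelengths. A thin absorber such as skin pigment transmits about the same fraction T to each detector. Since log(T × A) = log T + log A, it shifts the intercept and barely affects the slope.

Millimetres of fat do not cancel, because they occupy part of the sampled volume. As a rough model, let w be fat's share of the hemoglobin signal:

measured saturation ≈ (1 − w) × muscle saturation + w × fat saturation.

At rest the tissues have similar saturations, which hides the mixture. During exercise fat changes much less, so:

measured fall ≈ (1 − w) × muscle fall.

Subtracting one pair's fall from the other's gives:

long fall − short fall ≈ (w_short − w_long) × muscle fall.

Overlapping traces therefore imply only that the two shares are similar. Both can be substantial, even in lean rowers. However, w grows with fat thickness, and muscle contains more hemoglobin than fat, which leads to these steps.

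1. Obtain every rower's adipose thickness at the probe site.
2. For each pair, add oxygenated and deoxygenated hemoglobin, including myoglobin: HbT = HbO + HbR. Then SmO2 = 100 × HbO/HbT.
3. Take the fall from light rowing to exhaustion, since starting to move can itself shift the reading.
4. Calculate 100 × (HbT_long − HbT_short)/HbT_short. A positive value suggests layering.
5. Most importantly, plot and fit fall = a + b × thickness for each pair, reporting b with its confidence interval. A negative slope supports dilution, unless sex or fitness explains it. A flat slope in a small or uniform squad is inconclusive.

If falls shrink with thickness, report them as probably attenuated and account for thickness when comparing rowers. The supporting evidence is limited and comes from another muscle, and this rough model supplies no correction factor.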